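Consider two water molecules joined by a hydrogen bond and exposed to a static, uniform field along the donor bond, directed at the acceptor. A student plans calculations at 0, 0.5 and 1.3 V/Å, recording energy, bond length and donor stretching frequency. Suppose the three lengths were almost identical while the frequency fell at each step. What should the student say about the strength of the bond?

An unchanged length does not imply unchanged strength. The water dimer keeps nearly the same hydrogen-bond length up to about 2 V/Å, yet binds more strongly beyond about 0.5 V/Å. Electrostatics supplies roughly half or more of the attraction, and induction contributes a growing share.

To measure the gain, optimize both the dimer and a single molecule at each field, with the single molecule's dipole aligned, and evaluate the binding energy:

D(F) = 2E_water(F) − E_dimer(F).

Both terms must belong to the same field. Otherwise, the stabilization of individual molecules is mistaken for attraction between them.

Frequency is only supporting evidence. At 0.5 V/Å the donor stretch has already fallen although binding has hardly changed. Subtract the isolated molecule's red shift before comparing the donor's shift with the energies.

At 0 and 1.3 V/Å, also evaluate the interaction energy using same-field monomers held in their dimer geometries and orientations. This describes the contact without deformation and reorientation costs, and should accompany D if their trends differ.

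The student should report a stronger bond at 1.3 V/Å and quantify the gain as D(1.3) − D(0).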